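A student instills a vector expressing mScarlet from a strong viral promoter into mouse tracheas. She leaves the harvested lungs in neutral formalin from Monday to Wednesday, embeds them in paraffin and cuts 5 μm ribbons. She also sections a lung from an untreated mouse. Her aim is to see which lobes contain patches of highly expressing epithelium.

Such sections come from cells that filled with reporter before fixation and embedding dimmed it. What remains can still be visible.

**1. What should she try first, and why?**

She should look for native fluorescence. Plentiful mScarlet or TagGFP2 can withstand this processing well enough for widefield imaging. Looking costs about an hour, while immunostaining costs two days and its heat retrieval may extinguish the protein.

**2. How does she prepare and judge the slides?**

She just melts the wax at about 60°C, then uses xylene twice, 95% ethanol, 75% ethanol and water, for 3 minutes apiece. She mounts in aqueous DAPI antifade and promptly images both lungs at one nonsaturating exposure. Red cells should clearly outshine control epithelium. Anything also glowing green is suspect.

**3. Does a dark lobe lack expression?**

It may not. Dim cells can be missed, and outcomes vary among laboratories even for strong reporters. She should immunostain adjacent sections from weak or dark lobes, and verify her processing by comparing both readouts on known positive tissue.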